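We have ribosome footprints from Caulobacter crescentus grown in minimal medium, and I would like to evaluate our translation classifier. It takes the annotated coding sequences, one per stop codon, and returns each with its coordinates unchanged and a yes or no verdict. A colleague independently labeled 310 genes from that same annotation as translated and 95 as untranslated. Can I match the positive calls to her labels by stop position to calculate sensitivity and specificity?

Yes, that will work. Matching by stop becomes misleading when a program chooses its own ORF boundaries. Ribo-TISH, for instance, often reports short fragments inside bacterial genes, and these share a stop with the whole gene. Your classifier returns complete annotated coding sequences, and the labels use the same annotation, so a shared stop here means an identical ORF. A length requirement would select exactly the same pairs.

Keep the rows with a yes verdict, and join them to the labels on replicon, strand and stop coordinate. Remember that the stop lies at the lower coordinate for genes on the minus strand. Joining on locus tag is equivalent, if both files carry it.

Sensitivity is the number of translated genes with a yes, divided by 310. Specificity is the number of untranslated genes without a yes, divided by 95. Report both with their counts, because a classifier that accepts almost everything will have excellent sensitivity. Leave out calls on genes that your colleague did not label, since you do not know whether those are right or wrong.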